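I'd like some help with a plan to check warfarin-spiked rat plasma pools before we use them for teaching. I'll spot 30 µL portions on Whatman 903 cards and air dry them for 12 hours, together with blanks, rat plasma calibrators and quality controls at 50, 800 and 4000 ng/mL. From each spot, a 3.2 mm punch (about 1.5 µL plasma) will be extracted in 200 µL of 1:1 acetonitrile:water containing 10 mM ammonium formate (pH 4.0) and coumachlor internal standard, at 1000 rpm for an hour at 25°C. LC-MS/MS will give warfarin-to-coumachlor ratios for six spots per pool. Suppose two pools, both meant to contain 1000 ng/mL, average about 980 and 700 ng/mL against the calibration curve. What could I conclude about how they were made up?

Following the warfarin from tube to detector, most of it starts bound to albumin and travels with the plasma into the paper. It is neither volatile nor likely to degrade during overnight drying. The punch leaves most of the spot behind, so differences in spreading could matter, but these are equal volumes of rat plasma with no haematocrit effect. One pool would have to deposit nearly 30% less plasma per unit area, which is implausible for ordinary pools.

During extraction, acetonitrile releases the protein-bound drug. Some may remain in the punch, unseen by coumachlor, but the calibrators and QCs undergo the same loss. At the ion source, the roughly 130-fold dilution and the internal standard make a pool-specific suppression of 30% similarly unlikely.

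Provided your QCs pass, you can conclude that the first pool is on target, at 98% of nominal, and that the second really contains about 30% too little warfarin, well outside the usual ±15% tolerance. A preparation error is the likeliest cause, although the assay can't distinguish a short spike, weak stock, excess plasma or poor mixing. Use the first pool, check the preparation record for the second, and either remake it or mix, reassay and relabel it.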